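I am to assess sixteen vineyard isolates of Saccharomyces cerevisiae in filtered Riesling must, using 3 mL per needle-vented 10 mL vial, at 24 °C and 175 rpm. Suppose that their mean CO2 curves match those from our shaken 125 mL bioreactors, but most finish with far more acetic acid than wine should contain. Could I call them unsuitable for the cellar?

I would be using agreement in one measurement to vouch for another across a change of scale. A small agitated volume has a lot of surface for its size, and extra gas exchange can redirect minor products while the main reaction keeps its expected pace.

Here CO2 reports the main reaction, and acetic acid is the minor product. Shaking 3 mL can send both acetic acid and acetaldehyde far beyond wine levels, probably through oxygen uptake, even with matching curves. I could end up discarding good isolates.

So I couldn't condemn them. I'll compare the values with ordinary wine, roughly 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde, and suspect aeration if both are high across strains. Since other labs' findings are mixed, I'll run four isolates, six vials each, both as planned and with 5 mL left static, the most repeatable setup tested. If the excess and the scatter shrink, I'll judge all sixteen in static vials.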